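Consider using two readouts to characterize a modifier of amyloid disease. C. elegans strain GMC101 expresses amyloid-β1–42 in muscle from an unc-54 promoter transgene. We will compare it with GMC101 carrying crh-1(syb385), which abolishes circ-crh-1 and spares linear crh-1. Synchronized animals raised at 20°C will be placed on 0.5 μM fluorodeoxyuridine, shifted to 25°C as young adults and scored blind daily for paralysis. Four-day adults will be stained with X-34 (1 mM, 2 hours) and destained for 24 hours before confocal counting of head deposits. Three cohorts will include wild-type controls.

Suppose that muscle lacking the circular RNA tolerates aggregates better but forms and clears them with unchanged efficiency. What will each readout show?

Let's draw the chain from amyloid-β production to deposits, then to muscle damage and paralysis. X-34 reports the deposits, while paralysis reports the far end. Our supposition changes only the link between deposits and damage.

Could the mutation also turn down the unc-54 transgene? That would delay paralysis without any tolerance, but it would need an appreciable fall in peptide supply, which should also reduce deposition. The allele spares linear crh-1, so we have little reason to expect altered transcription, and we have stipulated unchanged aggregate formation. Measuring transgene RNA and total peptide is a reasonable confirmation, but this does not alter the prediction.

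Next, we ask who reaches the microscope. The animals spend four days as adults and another day destaining, by which time many controls will be paralysed. If the most burdened controls die or are passed over, the mutant could appear to have slightly more deposits. That requires substantial loss tied closely to head deposit number. Paralysed worms can remain alive and be stained, so sampling regardless of movement and recording losses should keep this small. The destaining day applies equally to both strains, which clear aggregates equally.

We should also notice that 0.5 μM fluorodeoxyuridine is far below usual sterilizing doses. Internal hatching could be mistaken for paralysis, but it would have to differ considerably between strains to create the effect, and it is visible during daily scoring. We can confirm the dose and censor those animals.

We therefore expect the readouts to diverge. The crh-1(syb385) animals will paralyse later, with fewer paralysed on a given day, while their X-34 head deposit counts will be about the same as in GMC101. Wild-type animals will show little paralysis and essentially no deposits. Unchanged staining alongside better movement is what tolerance predicts, although counts alone would not exclude changes in soluble oligomers.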